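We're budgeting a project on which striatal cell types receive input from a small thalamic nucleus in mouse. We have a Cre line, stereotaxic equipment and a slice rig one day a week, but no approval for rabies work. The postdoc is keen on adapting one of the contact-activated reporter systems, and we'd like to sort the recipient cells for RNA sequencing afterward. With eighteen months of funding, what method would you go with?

I would use Cre-dependent channelrhodopsin mapping to establish connectivity, with anterograde AAV1 labeling to collect cells for sequencing. Contact-activated reporters are much less established in mouse brain, and adapting one could consume all eighteen months.

For sequencing, inject about 30 to 50 nL of AAV1-hSyn-Flp, at around 10^13 genome copies per mL, into the thalamus of mice carrying a Flp-dependent nuclear reporter. Wait four weeks, then sort striatal nuclei, which survive dissociation better than adult neurons. Use Flp because your line's own Cre would trigger a Cre reporter. AAV1 also travels retrogradely, but the striatum does not project to the thalamus, so this pathway suits it well.

The catch is that specificity depends on the injection, so check every site histologically. Transfer is also inefficient and may favor some cell types, so absence from the sorted pool does not mean absence of input. Plan on three or four independent pools, with unlabeled nuclei for comparison.

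For physiology, inject AAV-DIO-ChR2 into the Cre line, preferably using serotype 5 to limit transsynaptic spread, and record after three to four weeks in 1 µM TTX and 100 µM 4-AP. Aim for 15 to 20 cells per type across at least five mice. One rig day a week is enough, provided you label the rare interneurons for targeting.

Spend three months piloting injections and nuclear yield, nine collecting data, and six on analysis and in situ validation. Get sequencing quotes now, as that will probably be your largest cost after salaries and animals.

If you cannot confine AAV1 to the nucleus, use Patch-seq on light-responsive cells, which retains Cre specificity at lower throughput. Cre-dependent WGA-based tracers are another option when you need more cells, though they need their own validation. The postdoc could pilot the contact reporter on the side, stopping at month four unless it labels known targets over clean controls.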